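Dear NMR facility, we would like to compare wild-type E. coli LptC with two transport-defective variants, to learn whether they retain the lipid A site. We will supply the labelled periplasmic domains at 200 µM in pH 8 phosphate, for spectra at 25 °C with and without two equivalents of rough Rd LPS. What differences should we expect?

Thank you for the request. Your comparison relies on a fatty ligand with little hydrophilic bulk reaching a dissolved protein. Such ligands can disperse so badly that binders and nonbinders alike stay unoccupied.

Rd LPS has no O-antigen, so all three proteins could look inactive, hiding any real defect. On the limited evidence available, rough LPS can give blanks with these transport proteins even when detergent is added.

Please send purified smooth LPS instead. Its O-antigen aids dispersal without having to bind. We will titrate the wild type first, without detergent, from 0.1 to about 0.8 mg/mL, where we expect small shifts short of saturation. We will check intensities before each addition, because certain other proteins lose signal throughout a domain at 0.2–0.5 mg/mL, probably by attaching to micelles. Once the wild type gives a map, we will run both variants at the same doses.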